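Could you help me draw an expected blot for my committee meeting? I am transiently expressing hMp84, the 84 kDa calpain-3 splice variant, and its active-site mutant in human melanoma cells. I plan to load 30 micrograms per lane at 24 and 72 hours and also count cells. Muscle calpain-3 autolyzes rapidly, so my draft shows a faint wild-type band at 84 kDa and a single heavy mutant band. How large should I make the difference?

Draw the two 84 kDa bands about equally strong at 24 hours. Give both lanes the same fragments, including a prominent one near 60 kDa, with the mutant's equal or somewhat lighter.

Your draft borrows the behavior of the muscle isoform, where autolysis dominates. A splice variant may cleave itself at a different rate, and disabling its active site does nothing to shield it from melanoma proteases. Put the large difference in your cell counts. Expect the wild type to reduce numbers and cause detachment, and the mutant to do little.

Add empty vector at both times and blot floating cells separately, because by 72 hours the wild-type protein may be found mainly there. For each lane, calculate fragments / (fragments + full-length). Matching values implicate other proteases, while a partial decrease in the mutant suggests that both routes contribute.

This prediction rests on limited, qualitative evidence, with no other protease identified and the mutant's inactivity not directly assayed. Check it by measuring substrate cleavage and by lysing a parallel dish directly in denaturing buffer.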